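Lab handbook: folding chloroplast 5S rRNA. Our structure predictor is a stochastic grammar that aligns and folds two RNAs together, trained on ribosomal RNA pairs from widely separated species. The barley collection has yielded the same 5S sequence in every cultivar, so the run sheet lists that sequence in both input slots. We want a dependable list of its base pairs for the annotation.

1. Fold the sequence alone with the parent single-sequence grammar. Training on diverged homologs apparently teaches the pairwise model that conservation signals pairing, and duplicates look conserved even in loops.
2. Keep the duplicate run only as a control. Expect unchanged sensitivity (correct/reference pairs), but positive predictive value (correct/predicted pairs) lower by up to about ten points, because the extra pairs add nothing correct overall.
3. Score both modes on known structures, since evidence for this effect is narrow. More predicted pairs at flat sensitivity indicates overcalling.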